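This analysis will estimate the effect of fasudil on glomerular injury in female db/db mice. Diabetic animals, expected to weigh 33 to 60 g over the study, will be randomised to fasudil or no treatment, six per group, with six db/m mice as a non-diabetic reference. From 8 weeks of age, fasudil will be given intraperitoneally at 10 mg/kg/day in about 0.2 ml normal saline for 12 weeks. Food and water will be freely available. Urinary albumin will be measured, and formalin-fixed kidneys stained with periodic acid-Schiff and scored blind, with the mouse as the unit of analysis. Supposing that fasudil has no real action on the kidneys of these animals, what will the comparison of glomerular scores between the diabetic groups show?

If fasudil has no action on the kidney, the two diabetic groups should have similar glomerular scores. At 20 weeks of age, both should show mesangial expansion and more periodic acid-Schiff-positive matrix than the db/m mice. Randomisation and blind scoring leave no reason for allocation or assessment to favour either group.

The groups do differ in more than the drug, because only the treated mice receive a daily injection. The saline or the handling could produce an apparent drug effect if either changed hydration, salt load or glycaemia enough to alter glomerular structure over 12 weeks.

The volume is roughly 3 to 6 ml/kg a day. Diabetic db/db mice with free access to water drink on the order of 10 ml or more daily, so 0.2 ml adds about 2% at most and is readily offset by drinking. It contains 1.8 mg of sodium chloride, against roughly a few tens of milligrams eaten each day in ordinary chow. Neither amount should protect or damage a glomerulus appreciably. Brief restraint and injection can raise corticosterone and glucose, but these are short excursions on top of severe, sustained hyperglycaemia. If they had any effect, it would more likely be to worsen injury slightly than to mimic protection. Saline injections would make a tidier control, but their absence is unlikely to shift a histological score detectably.

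The obvious reading therefore holds. The fasudil and untreated groups should show comparable glomerular injury, with both scoring worse than the non-diabetic reference, and urinary albumin should follow the same pattern with more scatter. With six mice per group, the means will differ somewhat by chance, so the difference will be reported with its confidence interval. The expected result is no significant difference between the diabetic groups.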